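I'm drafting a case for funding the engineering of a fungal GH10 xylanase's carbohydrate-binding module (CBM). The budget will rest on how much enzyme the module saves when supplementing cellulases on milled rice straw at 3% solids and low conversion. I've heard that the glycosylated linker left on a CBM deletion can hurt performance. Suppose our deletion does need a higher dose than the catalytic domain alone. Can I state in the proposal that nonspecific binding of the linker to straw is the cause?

You can call it the likely cause, but no more. Under those conditions, a linker-bearing xylanase can need about four times the bare domain's dose to double glucose release, while the full-length enzyme beats both. The best explanation is that the linker sticks to straw and holds the enzyme away from xylan, though a bulky linker obstructing access would also raise the dose.

Your budget depends more on the size of the effect, since a comparison with the CBM deletion alone counts any linker handicap as a saving. Labs differ in what they find here, so measure it yourself:

1. Produce the full-length enzyme, the domain with its linker, and the bare domain in one host.
2. Determine their melting temperatures and hydrolyze well below the lowest. The bare domain can melt about 5 °C lower. If yours does, try ending it a few residues past its last helix, and keep that version only if stability returns.
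3. Titrate each into a fixed cellulase mixture on your straw, in replicate, from 0 to about 60 nmol per gram of glucan. Isolated xylan will not reveal the handicap.
4. Interpolate the dose D giving equal glucose release at 24 hours. Use several targets and estimate uncertainty, because small yield gaps can become large dose ratios.
5. Report D(bare)/D(full-length) as the net benefit of the CBM with its linker, and D(domain plus linker)/D(bare) as the apparent linker effect. Their product is what the CBM deletion alone would show.

If the truncations agree within error, use either. Otherwise give both, as neither is certain to isolate the module's own contribution.

For the outcome you suppose, put both ratios in the funding case and write: "Retaining the linker raises the required dose, most likely through nonspecific adsorption to straw, although steric hindrance could be responsible instead."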